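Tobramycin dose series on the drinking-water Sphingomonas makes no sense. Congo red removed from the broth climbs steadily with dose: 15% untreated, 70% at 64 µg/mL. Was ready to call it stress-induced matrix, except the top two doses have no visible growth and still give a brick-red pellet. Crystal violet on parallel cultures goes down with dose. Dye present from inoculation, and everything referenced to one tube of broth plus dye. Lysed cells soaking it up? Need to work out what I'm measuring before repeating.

You're most likely measuring precipitation of Congo red by tobramycin. Its close relative gentamicin can precipitate the dye, probably because the drug is a polycation and the dye is anionic. Tobramycin needs its own check, but if it does the same, more drug pulls down more dye, even without growth. Your single reference tube has no drug and misses this. A lysed inoculum would supply too little material to explain 70% removal.

1. Set up the full dose series in sterile broth plus dye, then incubate, spin and read as before. Red pellets and rising dye loss confirm precipitation.

2. For the repeat, grow without dye, wash twice in PBS and match cell densities. Stain with about 40 µg/mL Congo red for 30 minutes, spin and read at 490 nm against dye in PBS. Use only doses that allow growth, and normalise to protein if the cells clump.

3. Include untreated cells given tobramycin just before washing, which will reveal dye binding caused by carried-over drug.

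If the sterile tubes lose no dye, test killed cells at your inoculum density before pursuing lysis.

I wouldn't rescue the existing numbers by subtracting blanks, because cells may change how much dye precipitates, and precipitation may also have lowered the active drug concentration. The crystal violet decline could simply reflect less growth, so express it relative to biomass. For now, neither assay supports stress-induced matrix.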